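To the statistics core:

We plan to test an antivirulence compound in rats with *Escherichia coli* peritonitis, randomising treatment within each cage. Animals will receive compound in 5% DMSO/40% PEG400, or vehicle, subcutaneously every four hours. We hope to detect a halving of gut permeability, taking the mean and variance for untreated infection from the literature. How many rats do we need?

Cage effects would normally be my first concern, but your randomisation covers them. However, your calculation treats a repeatedly dosed comparator as if it were untreated. A comparator that moves the outcome your way narrows the gap you can detect. In psychology, a nature video meant as a neutral control itself causes detachment, shrinking the apparent effect of a deliberate induction.

If your solvents protect the gut, the literature will overstate the disease available to treat, and our number could be too small.

That is a suspicion in your model. But PEG400 inhibits *Pseudomonas aeruginosa* at usual strengths, and in burned, infected mice this mixture can reduce leakage, inflammation and organ counts from a remote site. Vehicle matching cannot undo such masking, so pick an inactive carrier before fixing numbers. Try 10–20% aqueous hydroxypropyl-β-cyclodextrin, run growth curves, and pilot it against saline in infected rats. Send us those means and variances, and budget for both controls. If DMSO/PEG400 proves unavoidable, minimise exposure, pilot it likewise, and size the groups for the disease that remains.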